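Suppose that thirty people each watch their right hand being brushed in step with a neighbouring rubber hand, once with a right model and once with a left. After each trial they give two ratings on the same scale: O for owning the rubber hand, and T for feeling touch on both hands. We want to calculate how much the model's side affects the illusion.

Most people would first compare the average, (O + T)/2. Its right-minus-left difference is (ΔO + ΔT)/2. Ownership depends on anatomical match, so ΔO averages some positive amount, a. Synchronous brushing can duplicate touch with either model, so ΔT averages near zero. The pooled difference therefore averages about a/2, while still carrying noise from T, and can escape detection.

Hence test ownership alone, using t = mean(ΔO)/(SD(ΔO)/√n) with n − 1 degrees of freedom. Estimate ΔT separately with a confidence interval, because its near-zero value is only tentatively established.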